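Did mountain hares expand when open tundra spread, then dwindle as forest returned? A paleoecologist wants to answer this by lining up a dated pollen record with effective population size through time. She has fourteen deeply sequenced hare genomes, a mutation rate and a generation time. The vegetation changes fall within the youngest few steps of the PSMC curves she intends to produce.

The usual approach applies one interval pattern to every hare, which risks matching pollen to a peak manufactured by that pattern.

Consider where the estimates come from. Local heterozygosity reflects how long ago two chromosome copies coalesced. Their coalescence rate per generation is 1/(2Ne), so an interval assigned too few events receives an inflated Ne. Merging young intervals forces one size onto a changing history, whereas splitting them leaves fewer events per parameter. Either could distort the rate, and each hare carries different events. This explanation is plausible but unproven.

It follows that each genome needs testing in both directions. Holding other settings fixed, fit `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`. Only the first can expose a spike that both splits create. For recent intervals, calculate S(i) = Ne(i)/max[Ne(i−1), Ne(i+1)], using the sole neighbor at the edge. Choose each hare's pattern to minimize extreme S, and bootstrap it.

Compare pollen only with features that span several intervals, survive the comparison and predate roughly the last thousand generations. Check those features with SMC++.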